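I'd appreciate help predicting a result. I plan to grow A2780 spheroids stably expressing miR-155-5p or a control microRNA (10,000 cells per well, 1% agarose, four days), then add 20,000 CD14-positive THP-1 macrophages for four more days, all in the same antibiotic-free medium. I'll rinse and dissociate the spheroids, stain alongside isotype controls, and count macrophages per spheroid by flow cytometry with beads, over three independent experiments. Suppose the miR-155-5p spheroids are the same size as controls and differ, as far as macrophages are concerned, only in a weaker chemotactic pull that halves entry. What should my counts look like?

Let's start with what reaches the cytometer: macrophages that entered, survived, were released by dissociation and stained for CD14. We have matched spheroid size and medium, and our supposition rules out different effects on macrophage survival, division or marker expression. Proportional losses should therefore cancel. If we recover 60% in both arms, a twofold difference stays twofold. Beads give us absolute counts, so the number of tumour cells recovered does not enter the denominator.

What would not cancel is an additive background. Macrophages settle beside the spheroid on agarose, and some may remain stuck outside after rinsing. If these made up a fifth of the control count and were equal in both arms, we would see a ratio of 0.6 instead of 0.5. They would have to rival or outnumber the infiltrating cells to obscure the effect badly, which seems unlikely after four days for entry and a proper rinse. Misgated tumour cells would act similarly, but A2780 cells should be essentially CD14-negative, and the isotypes help us set that boundary.

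We might also wonder whether the weaker spheroids catch up over four days. That would require the controls to fill up or exhaust the available macrophages. With 20,000 added and probably only a minority entering a growing spheroid, we have little reason to expect either.

So we should see about half as many CD14-positive macrophages per miR-155-5p spheroid as per control, for example 1,000 against 2,000, with surface carryover perhaps nudging the ratio slightly above 0.5.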